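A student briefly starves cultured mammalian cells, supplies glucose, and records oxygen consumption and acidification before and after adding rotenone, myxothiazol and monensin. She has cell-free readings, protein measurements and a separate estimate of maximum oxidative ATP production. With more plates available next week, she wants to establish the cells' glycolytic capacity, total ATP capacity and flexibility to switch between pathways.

**1. What produces the final acidification signal?**

The inhibitors stop respiration, and monensin raises ATP demand, driving cells to release lactate and protons. However, even cells given no sugar can acidify their medium under these conditions, at around a sixth of the glucose rate. This floor may be a measurement overestimate or an unidentified acid, and its size is not established across cell types. Counting it as glycolysis can inflate all three of her answers.

**2. How should she run and analyze the next plates?**

Above all, she should add glutamine-only and pyruvate-only wells with the same starvation, injections and timing as the glucose wells. Baseline readings are no substitute, because the floor may emerge only after the drugs.

She subtracts the cell-free rate and divides acidification (mpH/min) by each medium's buffering power (mpH/pmol H⁺). Next she subtracts respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. Full inhibition makes that term zero, so the floor survives. She converts at one ATP per proton and divides by protein, a conversion that assumes negligible growth and is fully validated only for glucose.

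She reports the glucose result G, each sugar-free result B, and B/G. She labels B as apparent capacity, since it does not show that either fuel supports glycolysis.

**3. Which conclusions can she trust?**

She calculates G − B within each independent experiment, then works out total capacity (glycolytic plus oxidative maxima) and flexibility with and without B. Conclusions that survive both versions are dependable. The subtraction itself is unvalidated, because it assumes an equal background in glucose.

If absolute values matter, she compares lactate release and proton production over one interval in glucose and glutamine wells. Excess acid of about B in glucose supports subtracting, whereas agreement argues against it. Pyruvate wells are unsuitable here, because pyruvate can become lactate without net acidification.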